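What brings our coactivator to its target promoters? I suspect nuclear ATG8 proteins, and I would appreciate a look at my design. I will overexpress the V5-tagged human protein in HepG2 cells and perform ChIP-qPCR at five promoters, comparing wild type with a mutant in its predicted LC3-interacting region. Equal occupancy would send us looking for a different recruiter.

Most people substitute two alanines and check LC3B, which leaves five possible partners untested. In human cells overexpressing LMX1B, that mutation reduces LC3B binding while largely sparing four paralogs and transcriptional activity. Equal occupancy could therefore reflect continued ATG8 binding.

Build the alanine mutant at positions 0 (aromatic) and +3, plus a deletion covering −1 through +8. Assay both beside wild type with all six paralogs. Take into ChIP whichever sharply reduces every interaction that wild type shows, and pick the alanine mutant if both do.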